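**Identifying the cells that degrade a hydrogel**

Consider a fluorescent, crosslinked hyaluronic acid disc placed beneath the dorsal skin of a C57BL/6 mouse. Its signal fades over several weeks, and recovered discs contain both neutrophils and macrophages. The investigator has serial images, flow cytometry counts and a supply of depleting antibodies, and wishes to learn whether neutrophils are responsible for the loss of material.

The customary approach is to deplete neutrophils and credit other cells if degradation continues. However, depletion leaves survivors, which may produce all the oxidant required. An unchanged curve therefore settles little.

Test function by comparing gp91phox-deficient mice, whose phagocytes lack an oxidative burst, with matched controls. Then irradiate normal mice, transplant stem cells, and sample discs before and as degradation begins. Persistence without the burst, together with breakdown upon neutrophil return, supports a key role for functional neutrophils. Establishing specificity requires neutrophil-restricted deletion or rescue with normal neutrophils.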